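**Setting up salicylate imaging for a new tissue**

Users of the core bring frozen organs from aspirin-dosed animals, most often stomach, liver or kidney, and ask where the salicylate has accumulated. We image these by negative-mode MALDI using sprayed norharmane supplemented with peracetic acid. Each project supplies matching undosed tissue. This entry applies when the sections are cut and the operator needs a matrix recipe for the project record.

1. Dissolve norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. Make portions with 0, 2, 3.5, 5 and 7 mM peracetic acid. **Do not widen these steps.** The benefit near 5 mM is easily skipped, being slight at 1 mM and reversed at 10 mM.
2. Dry matching droplets of 1 mM salicylate on undosed sections in triplicate, because glass does not reproduce crystallization on tissue.
3. Use 20 passes, 70 °C, 0.1 mL/min, 1000 mm/min and 2 mm spacing, since other settings may shift the optimum.
4. Express mean droplet intensity at m/z 137.02 relative to plain matrix. Avoid internal standard ratios, which hide enhancement.
5. **View the crystals on tissue under polarized light.** Signal tracks their fineness and evenness, and surplus additive coarsens them.
6. Record a finely coating concentration that improves signal beyond replicate variation. Favor the lower of equals, because the decline is steep.
7. Exclude artifacts by checking undosed blanks, localization and fragmentation to m/z 93.03.

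Support for this range is limited, so repeat the procedure for every new tissue.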